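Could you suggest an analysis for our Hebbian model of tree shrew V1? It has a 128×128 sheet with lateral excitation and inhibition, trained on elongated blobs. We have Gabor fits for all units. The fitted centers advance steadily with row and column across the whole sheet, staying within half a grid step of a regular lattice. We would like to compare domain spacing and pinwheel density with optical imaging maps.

Maps like yours arise because lateral interactions lead neighboring units to learn similar orientations. Such patches can mislead when a model is only locally retinotopic, as topographic ICA is, since distant patches may then view one location and blend in visual space. Your fitted centers follow the sheet smoothly from edge to edge. The sheet is already a map of visual space, so analyze it directly.

1. Color the grid by preferred orientation θ on a cyclic scale, and form z = exp(2iθ).
2. Subtract the mean of z and compute its radially averaged power spectrum. The reciprocal of the peak frequency, in cycles per grid step, is the domain spacing Λ.
3. Locate pinwheels wherever orientation turns through ±180° around a small closed loop, leaving out the borders.
4. Calculate density as NΛ²/A, for N pinwheels in analyzed area A.

Process the imaging maps with matching filters, and repeat across training seeds. Tree shrew density is roughly three per squared spacing. Comparing absolute spacing also requires a stated conversion from grid steps to millimeters.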